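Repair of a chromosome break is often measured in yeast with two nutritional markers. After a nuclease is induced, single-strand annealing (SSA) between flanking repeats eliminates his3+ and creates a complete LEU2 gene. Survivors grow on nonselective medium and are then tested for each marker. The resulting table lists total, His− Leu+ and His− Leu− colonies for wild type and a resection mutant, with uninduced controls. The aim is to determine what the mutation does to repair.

Begin with the events behind one positive score. The DNA is cut, SSA repairs it, the cell founds a colony, and the transferred cells grow without leucine by scoring day. The last event can fail even when all the others succeed. Growth lag and marker silencing are possible reasons, though the cause is unsettled.

Let N be all colonies, P the His− Leu+ count and D the His− Leu− count. If a fraction f of D failed only that last test, there are P + fD SSA colonies, giving

S = (P + fD) / N.

The customary estimate, P/N, falls short by fD/N. Labeling D as end joining then credits that same amount to another pathway. Replicates repeat this bias, and the counts contain no information about f. It has to come from DNA.

1. Leave D unassigned, and retrieve at least 10–20 of these colonies per strain from the nonselective plate.
2. Amplify and sequence their reporter junctions, including parental and Leu+ controls. Score SSA when LEU2 is intact and the intervening segment is gone. Score end joining only on seeing its junction. A failed reaction resolves nothing.
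3. Estimate f as the share of tested colonies with the SSA product, attach a binomial interval, calculate S and correct for uninduced background. Even unanimous results from about ten colonies leave room for a minority of roughly 30%, so sequence more if that matters.

S describes only the final state of survivors. To obtain timing, measure the rebuilt junction by qPCR at several times and divide by each strain's late value, such as 24 hours. Since product cannot precede cutting, also measure signal across the break site relative to an uncut locus. Normalization does not remove a cutting lag.

Present survival, timing and junction type individually. Fewer survivors and late product with normal junctions indicate inefficient or delayed SSA. Support for a large f comes from few colonies and one reporter, and if yours is zero, the formula returns the ordinary plate estimate.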